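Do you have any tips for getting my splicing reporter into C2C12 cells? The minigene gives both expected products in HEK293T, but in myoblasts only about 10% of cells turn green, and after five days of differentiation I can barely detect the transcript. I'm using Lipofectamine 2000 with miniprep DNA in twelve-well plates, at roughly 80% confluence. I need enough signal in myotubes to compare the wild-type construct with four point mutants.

Your main problem is probably delivery, since C2C12 cells transfect poorly when dense, compounded by plasmid loss during differentiation. I'd try these changes together:

1. Transfect low-passage cells at 40 to 50% confluence, or add complexes to freshly trypsinised cells as you plate them.
2. Use endotoxin-free midiprep DNA, because miniprep contaminants can reduce viability and efficiency.
3. Start with 1 µg DNA per well and compare 2, 3 and 4 µL Lipofectamine 2000, changing the medium after four to six hours. Lipofectamine 3000 is also worth trying.
4. Switch to 2% horse serum once nearly confluent, ideally within 48 hours, and harvest on day three or four if myotubes have formed.

Pilot the wild type, collecting RNA on days zero, three and five. Weak signal throughout points to delivery, while a steep decline suggests plasmid loss or promoter silencing, which is common with CMV. In that case, try EF1α or CAG.

Even 30% transfection should be plenty, as fusion shares the reporter across myotubes. Treat the RNA with DNase, include a no-RT control and use vector-specific primers to exclude the endogenous transcript.

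If signal remains poor, make stable pools of all five constructs with piggyBac, keeping them subconfluent during selection. Allow two to three weeks. I'd choose this over lentivirus, where the minigene's introns can be spliced out during packaging.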